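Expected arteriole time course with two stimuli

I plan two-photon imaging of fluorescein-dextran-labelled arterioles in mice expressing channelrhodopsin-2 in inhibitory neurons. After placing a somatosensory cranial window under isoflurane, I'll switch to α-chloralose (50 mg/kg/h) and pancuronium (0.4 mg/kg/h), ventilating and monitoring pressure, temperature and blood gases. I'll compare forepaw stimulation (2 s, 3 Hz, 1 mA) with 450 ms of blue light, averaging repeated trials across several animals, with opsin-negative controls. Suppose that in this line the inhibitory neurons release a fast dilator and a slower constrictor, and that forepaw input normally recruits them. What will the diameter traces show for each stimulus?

The diameter trace reflects the sum of two signals with different kinetics. A brief burst of inhibitory neuron activity releases the fast dilator, which acts first, and the slower constrictor, which dominates as dilation fades. Light drives these cells directly. Forepaw input recruits them through the circuit, along with excitatory cells that add their own dilating signals.

Anaesthesia could alter that balance, since α-chloralose enhances GABAergic inhibition and residual isoflurane dilates vessels. To create the constriction outright, however, it would have to supply a delayed, stimulus-locked effect, when these neurons are already taken to release a constrictor. Sensory vascular responses are generally well preserved under α-chloralose, and pressure and blood gases are monitored. Once isoflurane has washed out, changes in amplitude and timing are much likelier than a manufactured or missing phase, although the magnitudes should not be assumed to hold in awake mice.

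Blue light could also affect vessels directly or excite fluorescein and contaminate the images. A single 450 ms pulse at modest power should cause little heating, and the opsin-negative animals test for a direct vascular effect. The optical artefact is confined to the pulse, so blanking those frames loses at most the very start of a response lasting several seconds.

Both stimuli should therefore give a biphasic trace, with early dilation followed by constriction below baseline and then recovery. As rough estimates, dilation will begin within a second, peak at several percent to about 15% after 2 to 3 seconds, and give way to a smaller undershoot at about 5 to 10 seconds. The forepaw dilation may be somewhat broader because the stimulus is longer, and the amplitudes need not match. Opsin-negative mice should retain the forepaw response and show little or no response to light.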